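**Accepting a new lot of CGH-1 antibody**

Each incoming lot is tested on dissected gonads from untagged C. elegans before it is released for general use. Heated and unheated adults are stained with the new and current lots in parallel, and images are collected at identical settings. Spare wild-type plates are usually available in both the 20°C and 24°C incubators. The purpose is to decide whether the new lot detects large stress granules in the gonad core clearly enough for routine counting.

1. **Use only worms fed at 20°C since hatching, and verify the temperature.** Taking whichever plate is ready can make good antibody look bad, because animals raised at 24°C mostly lack large core granules after heating. Brief cooling is not a proven remedy.
2. **Collect mid-L4s and hold them for 18–20 hours at 20°C.** This matches their ages.
3. **Immerse sealed, seeded plates at 31°C for three hours.** Retain unheated plates to show baseline staining.
4. **Dissect and fix without delay.** Granules are lost within about four hours.
5. **Record large, small or no core granules.** Take cutoffs from heated and unheated 20°C pilots, and omit perinuclear P granules, which exist without stress.
6. **Assess oocytes separately.** They respond even after warm rearing, so they cannot vouch for the sample.
7. **Judge the new lot only if the current one works.** Expect large granules in most heated cores and hardly any controls. If both lots fail, review rearing and genotype first.

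The basis for step 1 is limited. To confirm it locally, stain worms from both incubators with the current lot.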